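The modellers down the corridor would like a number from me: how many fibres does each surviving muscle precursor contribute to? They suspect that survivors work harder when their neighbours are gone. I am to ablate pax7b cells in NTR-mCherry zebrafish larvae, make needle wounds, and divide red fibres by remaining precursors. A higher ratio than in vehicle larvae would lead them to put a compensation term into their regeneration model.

Only my ablated group gets both drug and wound, the pairing that makes fibres fleetingly red. Those fibres would swell my numerator by an unknown amount, and dividing by a few survivors could manufacture apparent compensation. I need stacks of the same somites before injury, two hours after, and on days one and two. I will divide fibres gaining durable label after the first few hours by intact red mononucleate precursors. The modellers will get that day-two ratio to work from, with the fading fibres and the unfiltered ratio reported alongside.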